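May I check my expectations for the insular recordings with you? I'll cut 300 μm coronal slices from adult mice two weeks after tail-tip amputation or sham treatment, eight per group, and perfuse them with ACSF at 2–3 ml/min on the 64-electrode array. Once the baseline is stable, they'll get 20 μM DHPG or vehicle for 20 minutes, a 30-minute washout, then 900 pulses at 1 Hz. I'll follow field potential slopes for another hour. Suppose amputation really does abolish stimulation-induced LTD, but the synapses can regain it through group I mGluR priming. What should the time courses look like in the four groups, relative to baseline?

You should see lasting depression in three groups, with only the amputated vehicle group finishing at baseline.

Taking them in turn, sham slices given vehicle should stay near 100% until the 15-minute train, then drop and remain depressed through the hour, perhaps at 70–80% as a rough guide. Amputated slices given vehicle may dip during and just after the train, but should return to about 100%. Amputated slices given DHPG will probably dip while the drug is on, recover during washout, and then show a sustained fall after stimulation, approaching the sham level if rescue is complete. Sham slices given DHPG should show the same temporary dip followed by LTD after the train. Your hypothesis doesn't require their LTD to be any larger than with vehicle.

I do ask myself whether DHPG could leave a lasting depression of its own that would pass for rescue. For that, it would have to induce chemical LTD, which is usually done with about 50–100 μM. At 20 μM I'd expect a mostly reversible effect, and your washout passes 60–90 ml through the chamber, which is many bath volumes. You're also recording throughout. Drug-induced depression begins during application, so it would be visible as a failure to recover before the first pulse of the train. It wouldn't produce a fresh, sustained step down half an hour later, timed to the stimulation. So I don't think it changes the prediction.

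The reason for the pattern is that priming alters how the synapses respond to later activity, and that change can outlast the drug even when transmission has returned to normal. I'd plot the whole time course and compare the last ten minutes, using the mouse as the unit. The two amputated traces should be close together just before the train and clearly apart an hour after it.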